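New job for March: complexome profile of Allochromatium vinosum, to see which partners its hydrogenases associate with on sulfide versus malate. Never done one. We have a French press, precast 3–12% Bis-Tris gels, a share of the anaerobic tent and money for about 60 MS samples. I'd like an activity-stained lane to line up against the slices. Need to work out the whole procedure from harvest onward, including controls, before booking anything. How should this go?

I'd run blue native on three cultures per condition, cutting nine matched slices each. That leaves six MS samples for a pilot and blanks. Check activity and solubilisation before booking.

Harvest at matched growth phase and French press in cold, anoxic 50 mM Bis-Tris pH 7, 50 mM NaCl, 10% glycerol. Remove sulfur globules at 5,000 g, solubilise with digitonin (try 4 g per g protein) and clarify.

Add G-250 and run 50 µg lanes in the tent with markers. Stain one with benzyl viologen and tetrazolium in a sealed bottle flushed with 100% hydrogen at a vented station, since the tent's few percent may leave some active complexes unstained. Stain another under nitrogen, and slice a third, most finely around active bands. Notch them for alignment.

Compare label-free profiles, using ATP synthase to check complex integrity. Such coarse slices only nominate partners, so confirm by pulldown.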